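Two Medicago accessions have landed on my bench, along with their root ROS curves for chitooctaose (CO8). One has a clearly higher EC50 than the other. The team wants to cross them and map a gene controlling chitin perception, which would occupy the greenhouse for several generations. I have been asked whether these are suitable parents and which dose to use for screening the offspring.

Before committing, I need to know which trait we would map. Medicago root chitinases can eliminate about half the added CO8 within 10 minutes. The seemingly insensitive parent could just digest it faster, and rinsing would not stop secretion. I cannot rescale its EC50 by average CO8 loss either, since the burst comes early and larger fragments retain activity. I must remeasure both parents with CO8 protected during exposure.

1. I will cut 5 mm segments and leave them overnight in 200 µL water per well, keeping tissue amounts equal.
2. I will exchange the water for 1 mM acetazolamide, a chitinase inhibitor, or solvent alone for 30 minutes. I will verify dissolution and match pH and DMSO, targeting 0.1%.
3. I will replace that with 200 µL containing CO8, 10 µg/mL horseradish peroxidase and 20 µM luminol. The inhibited wells must get 1 mM acetazolamide again. Doses will span roughly 0.1 nM to 10 µM, extended if either plateau is missing.
4. I will read immediately for 40 minutes and subtract each series' own zero-CO8 wells.
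5. I will fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with separate maxima, and report both EC50 values for each parent.
6. I will examine timed bath samples from every condition by MALDI-TOF in 2,5-dihydroxybenzoic acid, also checking our stock for shorter oligomers.
7. Since acetazolamide inhibits carbonic anhydrases too, I will test its effects on flg22 responses and tissue-free peroxide luminescence.

I expect stronger bursts, but cannot predict how far the EC50 values will move. If the parents still differ while retaining CO8 similarly, I will recommend the cross and screen with inhibitor at the dose that best separates them. If they converge, we would probably be mapping CO8 turnover. If their losses remain unequal, incomplete protection leaves the question open.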